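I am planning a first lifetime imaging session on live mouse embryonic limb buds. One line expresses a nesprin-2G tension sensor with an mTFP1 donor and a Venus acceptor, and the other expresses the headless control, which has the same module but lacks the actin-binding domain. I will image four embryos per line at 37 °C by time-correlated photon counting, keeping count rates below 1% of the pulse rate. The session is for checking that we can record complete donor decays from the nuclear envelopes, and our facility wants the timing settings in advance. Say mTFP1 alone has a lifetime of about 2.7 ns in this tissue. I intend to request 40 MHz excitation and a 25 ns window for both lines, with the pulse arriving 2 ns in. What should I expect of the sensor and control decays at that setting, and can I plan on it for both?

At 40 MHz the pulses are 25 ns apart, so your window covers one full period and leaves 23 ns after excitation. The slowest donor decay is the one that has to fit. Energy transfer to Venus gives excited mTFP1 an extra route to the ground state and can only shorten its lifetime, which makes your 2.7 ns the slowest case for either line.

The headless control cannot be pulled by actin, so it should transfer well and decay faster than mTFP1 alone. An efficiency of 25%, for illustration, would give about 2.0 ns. The sensor should also decay faster than mTFP1 alone, but I would not count on it lying between that value and the control's. Although that is the usual order, measurements on this nesprin pair in limb buds indicate that the headless version can have the longer lifetime. The evidence is thin and the reason unsettled, so only your own two means will tell you. Since you are just checking that complete decays can be recorded, either order will do.

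Could even an unquenched donor outlast the window? Your 23 ns is about eight and a half lifetimes, leaving 0.02% of the starting intensity, and about half of that survives to the next pulse. Carryover is therefore negligible. Counting below 1% of the pulse rate keeps pile-up small, and the 2 ns lead should accommodate a typical instrument response, which a glance at the rising edge of your first histogram will confirm.

You can give the facility 40 MHz and 25 ns for both lines, and expect sensor and control curves alike to fall essentially to background before the window closes.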